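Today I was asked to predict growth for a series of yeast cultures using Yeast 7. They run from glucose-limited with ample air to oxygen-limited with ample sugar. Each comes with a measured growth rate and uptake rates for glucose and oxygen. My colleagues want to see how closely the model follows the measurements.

Fixing both uptakes won't be enough. Yeast 7 can run a loop through an unsupported mitochondrial aspartate transporter, inflating growth when glucose uptake is high relative to oxygen uptake. I will also set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` for every culture, maximize growth, and plot the errors against that ratio with and without the block. If only the high ratios still overshoot, I will hold the worst case at optimal growth, minimize total absolute flux, and inspect surviving loops for unsupported reactions. ATP maintenance comes afterward, because tuning it cannot fix the network.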